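A vanished signal in a rapid antibiotic test seems to mean dead bacteria. The test uses a dye that enters leaky cells and blocks DNA amplification. Yet with a dye enhancer present, ampicillin can make resistant E. coli look dead, possibly because their stressed walls admit dye. Any treatment that reaches the workings of a test can counterfeit its result.

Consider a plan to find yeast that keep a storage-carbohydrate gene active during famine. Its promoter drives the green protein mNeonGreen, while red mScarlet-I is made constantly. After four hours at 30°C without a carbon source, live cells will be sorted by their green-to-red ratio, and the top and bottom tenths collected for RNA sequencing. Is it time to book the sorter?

Starvation, like the antibiotic, may act on the indicator itself, here through a protein's glow instead of a dye's entry. The bottom tenth could fill with cells whose reporter is present but dim, and their RNA would be misread as the signature of a silent promoter.

The particular trouble is that glucose withdrawal strongly acidifies only some yeast cells. Although the two proteins have similar quoted acid sensitivities, mNeonGreen fades, probably because of that acidity, and mScarlet-I stays bright. The ratio can therefore split with no difference in promoter activity.

Before booking, put mScarlet-I behind the promoter and retest it with a known stimulus. Exclude doublets and budding cells, then sort on red fluorescence divided by forward scatter, a proxy for cell size.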